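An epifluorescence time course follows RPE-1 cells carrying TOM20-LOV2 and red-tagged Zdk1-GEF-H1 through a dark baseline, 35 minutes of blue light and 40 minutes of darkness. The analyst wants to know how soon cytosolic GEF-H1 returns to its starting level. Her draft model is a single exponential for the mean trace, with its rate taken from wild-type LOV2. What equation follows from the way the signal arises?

Begin with one cell, whose bleach-corrected cytosolic signal rises from F_base to F_lit. Darkness restores LOV2's binding conformation within tens of seconds, but only mobile cargo that meets an accessible anchor gets bound. Suppose a fraction q of the released cargo returns, at an effective rate k. Then

F(t) = P + (F_lit − P)exp(−kt), where P = F_lit − q(F_lit − F_base).

A rapid return to baseline requires both q = 1 and a large k. Good release establishes neither. Because plain TOM20-LOV2 tends to aggregate, P may remain near F_lit, so fit both P and k freely.

Substituting the final reading for P gives the observed recovery, R = (F_lit − F_end)/(F_lit − F_base), which approaches q as the trace levels off. Verify mitochondrial return in the images.

Equal numbers of cells with q = 1 and q = 0 average to 0.5, which describes none of them. Each cell therefore needs its own fit.

The plain anchor's failure is known only qualitatively, so q must be measured. If it is low, add moxBFP bracketed by coiled-coil linkers between TOM20 and LOV2, and still budget for losing roughly half the cells after long exposures.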